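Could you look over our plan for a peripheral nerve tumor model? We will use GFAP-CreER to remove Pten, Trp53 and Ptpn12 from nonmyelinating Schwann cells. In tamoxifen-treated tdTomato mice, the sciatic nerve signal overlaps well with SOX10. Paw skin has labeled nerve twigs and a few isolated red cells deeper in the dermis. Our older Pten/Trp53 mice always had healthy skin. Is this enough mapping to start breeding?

Those isolated dermal cells could be endothelial. GFAP-CreER can reach a few such cells, enough for almost fully penetrant angiosarcoma once Ptpn12 is also deleted, even when Pten/Trp53 mice have healthy skin. SOX10 cannot identify them.

Before breeding, stain paw, head and perianal skin for CD31, alongside uninduced controls. Locate vessels first, then look for tdTomato within their lining in confocal stacks. Score about 3,000 endothelial cells per site across several mice, since zero positives then puts labeling below roughly 0.1%. This is known from one line, so yours needs its own count.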